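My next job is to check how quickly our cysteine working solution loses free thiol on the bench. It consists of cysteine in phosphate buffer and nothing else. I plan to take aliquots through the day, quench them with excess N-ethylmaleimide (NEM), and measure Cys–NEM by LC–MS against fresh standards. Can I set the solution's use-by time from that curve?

Rushing to call this curve an overestimate of free cysteine would be a mistake. That worry belongs to samples such as bile duct cancer cells with high cystine uptake, where pyruvate binds cysteine in an adduct that NEM extraction depletes. My tube holds only cysteine and phosphate, with no pyruvate and no cells to make any, so that adduct cannot form. A parallel extract without NEM would tell me nothing useful. I'll quench as planned, read Cys–NEM as the cysteine remaining, and set the use-by time from its decline.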